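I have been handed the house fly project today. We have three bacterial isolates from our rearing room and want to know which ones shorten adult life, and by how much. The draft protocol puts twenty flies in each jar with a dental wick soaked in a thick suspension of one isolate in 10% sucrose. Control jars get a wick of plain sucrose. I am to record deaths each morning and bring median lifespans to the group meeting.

What will these flies drink? The controls have clean liquid, while everyone else has only a bacterial slurry. Any excess deaths could include the cost of lacking clean water, and the controls cannot reveal that.

In adult mosquitoes this cost can be very uneven. Separate water may add a few days with a damaging strain and more than a week with a mild one, so withholding it makes the mild strain look worse. The evidence is narrow even there, and I don't know whether it carries over to flies. Avoidance, gut damage and thirsty reinfection are all untested explanations. I need to measure the effect in my own jars.

First, I'll give each jar, controls included, a second wick with sterile water, too far from the sugar for liquid to cross. It will stay throughout and be replaced daily. All sugar wicks will be renewed together, and exposed flies will get no clean sugar.

Next, I'll split the same cohort into matching jars without water for all three isolates and the control. If I run short of flies, the jars with water take priority.

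Flies with water might swallow fewer bacteria, so I need spare jars in both conditions. At 24 to 48 hours I'll plate about six guts per group on selective agar, aiming for at least four positives in exposed groups and none in controls. A later count will show any clearance.

Finally, I'll calculate each treatment's median lifespan with water minus its median without, and test the isolate-by-water interaction in a survival model allowing for jar and cohort.

If an isolate still kills with water present, thirst alone is unlikely. If water helps and gut counts hold steady, I'll suspect water stress. If counts drop too, lower intake or clearance could explain it. The group will see the two conditions separately.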